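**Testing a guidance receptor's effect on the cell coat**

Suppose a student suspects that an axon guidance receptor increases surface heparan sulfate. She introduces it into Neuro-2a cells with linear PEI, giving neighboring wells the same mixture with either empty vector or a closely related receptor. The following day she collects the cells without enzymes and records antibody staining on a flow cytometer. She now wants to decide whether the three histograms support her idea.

These samples lack an undisturbed reference. Because PEI causes cells to internalize heparan sulfate, a receptor that hinders uptake can stain above both equally dosed controls while adding nothing.

The student should repeat the experiment with PEI and Lipofectamine side by side, including cells given neither. Once she has shown that lipid with empty vector preserves normal staining, and that receptor expression is comparable, the lipid comparison becomes her main test. Staining above untreated cells under both reagents indicates a true increase. A PEI-only effect that approaches the untreated level suggests protection from the reagent.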